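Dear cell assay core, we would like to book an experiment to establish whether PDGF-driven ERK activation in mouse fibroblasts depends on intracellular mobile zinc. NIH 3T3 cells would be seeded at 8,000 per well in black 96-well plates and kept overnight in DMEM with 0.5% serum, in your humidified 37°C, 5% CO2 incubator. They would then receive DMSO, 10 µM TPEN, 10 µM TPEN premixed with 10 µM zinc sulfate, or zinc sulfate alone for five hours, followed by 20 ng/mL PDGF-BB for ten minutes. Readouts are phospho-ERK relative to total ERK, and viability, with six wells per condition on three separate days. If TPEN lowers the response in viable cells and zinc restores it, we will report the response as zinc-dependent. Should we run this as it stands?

Most of the setup looks sound. Low serum quiets basal ERK, ten minutes suits the PDGF response, and three separate days provide real replication. DMSO is controlled if matched across wells. Zinc can itself raise phospho-ERK by inhibiting phosphatases, but your zinc-only arm should reveal a large effect. Low serum also leaves little albumin to buffer metals or TPEN, so I would expect 10 µM to be an effective dose.

That makes me ask what else TPEN does in five hours. It enters cells and binds zinc tightly enough that prolonged exposure can deplete protein-bound zinc as well as the mobile pool. It can also initiate apoptosis before a viability assay registers any loss. Either could reduce the PDGF response without mobile zinc taking part in signalling, and chelating that pool should take only minutes.

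Would the rescue separate these explanations? Premixing fills the chelator before it meets the cells, so it would prevent all of them alike. It shows that the effect needs unoccupied TPEN, but does not securely identify the metal. TPEN binds copper even more tightly than zinc, and copper supports the activity of MEK, the kinase directly upstream of ERK. Copper could displace zinc from the premixed complex, so rescue counts somewhat against that explanation, but you cannot assume that exchange is efficient in cells. Your expected result could therefore appear even if your conclusion were wrong.

I would not run it as it stands. Shorten the pretreatment to about 30 minutes in all arms, and add a cell-permeant, copper-selective chelator such as neocuproine in parallel. Rapid, zinc-preventable suppression that copper chelation does not reproduce would support a role for mobile zinc. I am confident the five-hour design is ambiguous, although whether these side effects would actually occur in your cells remains unknown.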